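To find which sugars a cellulose powder contains, chemists swell it in strong acid and break it down. Some coarse grades remain partly undissolved after the customary hour, probably because acid enters them slowly, and their glucose reads low.

Microscopists partly digest a nematode larva's cuticle to admit antibodies. Strains need very different digestion times, for unknown reasons, so a fixed time can leave some sealed and falsely negative. Both methods mistake what they cannot reach for something missing.

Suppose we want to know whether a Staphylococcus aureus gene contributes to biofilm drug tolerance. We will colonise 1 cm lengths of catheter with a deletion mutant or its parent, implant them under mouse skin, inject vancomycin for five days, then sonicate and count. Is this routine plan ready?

Not while part of the target sits in an enclosure, where a failure to arrive resembles a failure to act. Vancomycin is our acid or antibody, and the tube is our grain or cuticle. Both strains could survive inside, and we would wrongly dismiss the gene.

Under the skin, no blood flows through a catheter, and tissue and immune cells plug it, probably sheltering bacteria from an active drug. Here we can open the barrier before it forms. Split every piece lengthwise before inoculation, and implant it with the opened lumen facing down against the tissue. Pilot vancomycin against vehicle on the parent before comparing strains.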